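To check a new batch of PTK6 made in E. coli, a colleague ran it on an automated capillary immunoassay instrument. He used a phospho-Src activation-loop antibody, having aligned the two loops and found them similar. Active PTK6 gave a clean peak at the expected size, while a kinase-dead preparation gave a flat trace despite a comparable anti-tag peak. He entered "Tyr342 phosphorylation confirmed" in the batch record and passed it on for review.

Comparing active with dead enzyme is the customary check, but it cannot name a residue, because inactivation removes all the autophosphorylation sites together. The capillary separates by size, so PTK6 phosphorylated on other tyrosines can sit in the same peak. An alignment does not exclude binding to those sites. The phospho-HIPK2 (Tyr361) antibody, borrowed for DYRK1A on similar reasoning, recognizes that protein from bacteria even without Tyr321. Whether this Src antibody behaves likewise needs testing.

For now, the record should name the antibody and read "Tyrosine autophosphorylation detected; residue not identified."

To restore the original wording, he should produce Y342F, wild type and dead enzyme under matching conditions. He should run each with the Src antibody, general anti-phosphotyrosine and anti-tag, then divide phospho-peak areas, less the dead-enzyme background, by tag areas that are clearly measurable.

The claim stands if Y342F loses the Src-antibody peak and keeps other phosphotyrosine. A persisting peak shows that the antibody is not site-specific, and it cannot be deducted from wild type because the mutant's activity may differ. Losing both signals is inconclusive. Either of those outcomes calls for tandem mass spectrometry if the residue matters.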